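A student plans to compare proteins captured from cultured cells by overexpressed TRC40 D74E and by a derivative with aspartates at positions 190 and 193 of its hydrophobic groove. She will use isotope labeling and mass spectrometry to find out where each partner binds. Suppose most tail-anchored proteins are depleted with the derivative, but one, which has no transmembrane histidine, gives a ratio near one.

**1. Does that ratio place the protein outside the groove?**

No. Golgin-84 also keeps binding when the groove carries aspartates, but its binding drops substantially with lysines at the same positions. CASP binds both mutants better than the parent. The aspartate comparison cannot tell these two kinds of survivor apart.

**2. Does the lack of a histidine settle the matter?**

It does not. The retained golgins, golgin-84, CASP and giantin, all have a central transmembrane histidine, and I suspect that its attraction to the aspartates holds golgin-84. That idea leaves CASP unexplained, however, and gives her no dependable rule for other proteins.

**3. What should she do next?**

She should run parallel pull-downs with empty vector, D74E, D74E/L190D/I193D and D74E/L190K/I193K from cytosol without detergent or crosslinker. She then blots the partner, normalizes to bait and checks that Stx5 falls with the aspartates. Loss with either mutant means groove-sensitive binding, whereas above-background recovery with both only hints at another site. She should leave the protein unassigned until she has that blot.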